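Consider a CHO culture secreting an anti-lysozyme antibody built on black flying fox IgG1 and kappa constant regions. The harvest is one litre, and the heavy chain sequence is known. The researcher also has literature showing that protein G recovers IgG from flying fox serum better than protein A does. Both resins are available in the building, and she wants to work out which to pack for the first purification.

Begin with what a serum purification measures. Let subclass i make up a fraction fᵢ of the IgG, and let a resin retain a fraction bᵢ of it. Below capacity, the total fraction retained is

R = f₁b₁ + f₂b₂ + … + fₙbₙ.

A low R is compatible with b₁ near one if other, poorly retained subclasses are abundant. In the culture, however, f₁ = 1, so R = b₁. The serum ranking therefore need not transfer.

She needs evidence about b₁ itself, which depends mainly on contact residues at the CH2–CH3 junction. For an untested Fc, she would align these with human IgG1 and try a resin whose footprint is largely conserved. Recombinant black flying fox IgG1 is already known to purify on both resins, although subclass mixture remains an untested explanation for the serum difference.

She should pack protein A, which typically elutes more gently, load below capacity, elute at pH 3.0 and neutralise promptly. Comparing heavy chain in load, flow-through and eluate then checks b₁ directly. Substantial unbound intact antibody would call for protein G.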